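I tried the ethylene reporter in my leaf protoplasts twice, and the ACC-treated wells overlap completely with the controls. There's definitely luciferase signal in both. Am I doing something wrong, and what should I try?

Not necessarily. My best guess is that the controls are already responding, because protoplast isolation causes wound ethylene production. Luciferase made before treatment can also hide a response, so avoid resting the cells overnight after transfection.

Next time, split one transfection into untreated, ACC (10 to 100 µM, freshly prepared) and inhibitor wells, in triplicate. Use AVG (about 5 to 10 µM) with and without ACC, since it blocks the cells' own ACC synthesis, and silver thiosulfate (about 10 to 20 µM) to block perception. Start treatments straight after transfection, read at about 6 and 16 hours, and normalise to cotransfected Renilla.

- If the inhibitors lower the baseline, endogenous ethylene is responsible. Keep AVG present from digestion onwards, use unstressed plants and lower the cell density.
- If ACC still does nothing with AVG present, conversion to ethylene may be poor, or the gas may be escaping. Try about 10 ppm ethylene in a sealed container.
- If nothing changes the signal, cotransfect EIN3, which should strongly activate an EIN3-responsive reporter. Failure points to the construct, so sequence it and compare it with a minimal promoter control. If it works, try small amounts of EIN3 plasmid with and without ACC, in case the cells' own supply is limiting. This may only raise the baseline, so check that the gap between treated and control wells widens.

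Keep ACC samples on a separate plate in their own sealed box, because ethylene reaches neighbouring controls. If the result stays flat, measure ERF1 by qPCR. Induction implicates the reporter, while no induction suggests moving to intact seedlings.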